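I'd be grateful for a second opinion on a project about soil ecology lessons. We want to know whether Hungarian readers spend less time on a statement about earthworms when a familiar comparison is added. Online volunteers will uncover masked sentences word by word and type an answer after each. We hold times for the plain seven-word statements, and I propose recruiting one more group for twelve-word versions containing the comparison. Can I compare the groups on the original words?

Your comparison would mix the effect of the analogy with that of five extra words. In the Czech version of this online task with typed answers, groups given lengthened sentences spend about a quarter less time on unchanged words than groups given short ones. That isn't established for Hungarian, but if it carries over, a useless analogy would look helpful.

If neutral twelve-word controls cost nothing and preserve your question, use them and test both conditions together. Otherwise, run a pilot.

1. Randomly assign readers, in one period, to plain or neutrally lengthened statements, with identical trial counts, fillers and question types.
2. Keep shared words that neither end a version nor directly follow an insertion. Don't subtract personal baseline speeds, which would erase the group difference.
3. Fit log(time) ~ length * trial + (1 | participant) + (1 | item), with trial standardized and short and long coded −0.5 and +0.5.

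If the length effect's confidence interval excludes any gap that matters, run your two original versions concurrently. If it doesn't, try twelve-word controls first, collected alongside the analogy group.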